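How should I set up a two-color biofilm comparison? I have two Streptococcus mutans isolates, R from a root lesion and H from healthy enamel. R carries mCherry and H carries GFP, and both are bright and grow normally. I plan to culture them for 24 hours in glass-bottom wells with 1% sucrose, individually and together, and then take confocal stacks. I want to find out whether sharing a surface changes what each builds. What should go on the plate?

Before you mix anything, make R-GFP and H-mCherry as well. At present, every difference between R and H is also a difference between constructs. A clinical isolate can grow as a smooth sheet with GFP and as clumps with mCherry, even though another looks the same with either. You could end up calling R a natural clumper, or missing a real contrast with H. Normal growth, plate counts and crystal violet readings will not protect you, because none of them records where the cells sit.

Your first plate should hold six monocultures: the four fluorescent strains and unlabeled R and H. Use your planned medium and timing, and do at least three independent repeats. Include fluorescent dextran for glucan, and give every well the same counterstain, spectrally clear of the other labels, so that parents and derivatives are measured alike. Take five or more stacks per well.

Now compare sheet versus clump form, area covered, clump size and thickness. A derivative fails if it consistently lies further from its parent than replicate scatter explains. When the red and green versions disagree, keep whichever resembles the parent.

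Let that result choose your colors. If only R-mCherry fails, use R-GFP with H-mCherry, and do not pool it with the opposite pairing. If nothing fails, mix both ways and see that each isolate keeps its position when the colors are exchanged. If you cannot form a pair, switch vector or fluorescent protein.

Your second plate holds the selected strains alone and mixed equally, with the same total cell number per well. Quantify height, volume per area and partner overlap, looking at vertical sections alongside projections. Each strain's baseline is its own monoculture with the same label.

Support for this artifact is only qualitative, and its frequency is unknown. The resistance marker could be responsible instead of the protein, so test your own combinations before giving up on mCherry.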